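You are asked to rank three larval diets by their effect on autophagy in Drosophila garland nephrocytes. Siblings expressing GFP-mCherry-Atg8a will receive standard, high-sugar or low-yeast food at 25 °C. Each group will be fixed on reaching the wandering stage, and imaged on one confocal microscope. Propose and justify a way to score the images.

Model answer: Diets can delay development, but sampling at a common stage answers the usual worry about comparing mature with immature larvae.

The harder issue is that a process must be estimated from a marker which that process destroys. When destruction keeps pace with delivery, intense activity leaves little trace. In yeast, an acetyl label on newly laid histones can fail to build up during DNA repair, probably because it is erased almost immediately.

The reporter is the equivalent of that label, and the nephrocyte's lysosomes are its eraser. They probably work so fast that stimulated cells fade instead of filling with large autophagosomes. Ranking by spots or brightness could put the most stimulating diet last. This behaviour comes from genetic manipulations, so it remains a suspicion for diets.

I would outline each cell in a consistent plane and record mean GFP after background subtraction, disregarding the irregular mCherry. Starting with five to ten larvae per diet, I would divide each animal's average by the standard-food mean, and score lower values as more autophagy. Since the evidence from different labs is mixed, I would first require Tor RNAi to reduce GFP and Atg5 RNAi to increase it. Food can also change synthesis and cell size, so I would check that plain GFP under the same driver is unaffected, and look for autophagic vesicles in the dimmest group by electron microscopy.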